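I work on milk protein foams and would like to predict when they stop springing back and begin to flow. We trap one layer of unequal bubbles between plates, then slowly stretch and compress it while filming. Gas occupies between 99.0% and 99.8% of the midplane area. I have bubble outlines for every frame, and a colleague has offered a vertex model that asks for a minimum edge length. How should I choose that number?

Get it from your foam, by watching films disappear and by matching its yielding.

The tempting choice is the separation at which two liquid junctions touch: ℓ = α√((1−φ)/ρ), with α ≈ 2.0, gas fraction φ and ρ bubbles per area. In dense confined emulsions, though, slowly sheared contacts can collapse while a flat stretch about one junction wide remains, with no adhesion needed. The appropriate cutoff is then roughly double, and the touching rule makes a model stay elastic too long. Support for this comes from a single emulsion system and the cause is unsettled. For foam, treat it as a starting guess to test.

1. Put most effort into following many shrinking films. Log their flat lengths, junction widths and distances between junction centers. Your threshold is where fast collapse begins. Repeat at other camera and driving speeds, since slow driving alone says little about how quickly a film vanishes.
2. Read φ from the bubbles' equatorial plane in every movie, because small packing changes shift the cutoff considerably.
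3. Build triangles from bubble centers. Assign each a tensor Q of size ln(aspect ratio)/2, aligned with its long axis, and weight the average by area.
4. Time average the pure shear rate Vxx and the flow-following derivative dQxx/dt. Then form the reversible fraction f = (dQxx/dt)/Vxx.
5. Extract yield elongation Q* and width λ from f = 1 − 0.5 exp[(q−Q*)/λ], where q = sign(Vxx)Qxx. Test the fit by integrating dQxx/dt = fVxx and comparing with the bubble shapes.
6. Have your colleague run several cutoffs quasistatically, using your size distribution and strain amplitude. Adjust α until Q*(φ) matches, then check this model-dependent value against step 1.

Distrust simulations with ℓ√ρ above about 0.3. If α comes out near 4.4, that excludes your foams below roughly 99.5% gas, for which you should rely on imaging. Use the yielding fit only when the bubbles have time to relax during the stroke.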